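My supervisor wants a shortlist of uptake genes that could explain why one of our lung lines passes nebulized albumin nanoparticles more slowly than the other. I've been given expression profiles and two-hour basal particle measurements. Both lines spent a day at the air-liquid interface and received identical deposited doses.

A rushed shortlist could blame genes for a delay caused by deeper surface liquid, which dilutes particles and lengthens their route. I'll first pipette unrinsed spares at exposure time, taking depth in µm as 10 × µL / cm², and add the nebulized depth. Layers below about 10 µm need confocal imaging. Then I'll assay apical rinses, cells and basal medium separately, early and late, watching for apical retention followed by catching up. Depth's role is unproven, so I'll equalize it, recheck barriers and pursue genes only if the lag persists.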